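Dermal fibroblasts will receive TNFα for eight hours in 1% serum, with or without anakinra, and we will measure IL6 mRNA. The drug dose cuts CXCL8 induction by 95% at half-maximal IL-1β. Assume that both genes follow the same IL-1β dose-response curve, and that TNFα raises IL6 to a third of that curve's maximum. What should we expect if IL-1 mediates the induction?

Validating inhibition on one output and interpreting another can mislead, just as a severely impaired bacterial kinase can pass for normal by still driving its reporter fully. But such masking needs an endpoint that leftover activity can keep at its ceiling. This probably explains why anakinra can suppress a marker in kidney cells while sparing the more sensitive Fas gene.

Here the genes are equally sensitive, and IL6 sits on the rising part of their curve, below the level at which the drug was tested. If IL-1 carries the response, most of the induction should disappear. Proceed as drafted.

1. Treat with vehicle or TNFα, with and without the chosen anakinra dose.
2. Measure IL6 at eight hours.
3. Read a fall as an IL-1 receptor contribution, and unchanged induction as support for independence under these conditions.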